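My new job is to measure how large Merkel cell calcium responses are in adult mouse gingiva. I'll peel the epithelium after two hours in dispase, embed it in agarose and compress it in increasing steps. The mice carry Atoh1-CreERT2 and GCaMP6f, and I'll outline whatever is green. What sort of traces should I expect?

Green is my only evidence of identity, and its good name comes from skin. A marker looks exclusive until it meets a cell type that the first survey missed, and then that type's properties get added to the target's. Retina researchers see this when support cells leaving injured tissue stain for a neuronal protein and get measured as regrowing axons.

My equivalent would be ordinary epithelium inside my outlines. As it happens, its compression responses can be two to three times larger than Merkel cells' and travel as waves. So I might get impressive traces and overestimate the Merkel response.

The evidence is slim, but Atoh1-CreERT2 can label mostly non-Merkel cells in the adult mouth, so a responding green region won't establish a Merkel response. I'll ask for VGLUT3-Cre mice and stain gingival whole mounts for GFP and keratin 8, scoring the share of green cells that are double-positive. Even with that driver, most scattered gingival cells fail the test, so I'll draw outlines around individual cell bodies in clusters only.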